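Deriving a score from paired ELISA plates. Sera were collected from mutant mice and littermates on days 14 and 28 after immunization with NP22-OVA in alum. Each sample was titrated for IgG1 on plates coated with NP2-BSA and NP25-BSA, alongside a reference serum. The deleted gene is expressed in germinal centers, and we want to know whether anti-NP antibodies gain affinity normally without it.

Begin with what holds an antibody on each plate. Closely spaced NP allows both arms to attach, retaining weak and strong binders alike. Sparse NP mainly retains strong binders.

Let C be the anti-NP IgG1 concentration and f its high-affinity fraction. The NP25 titer is approximately aC, and the NP2 titer is approximately bfC, where a and b are assay constants. Division gives:

NP2 titer / NP25 titer ≈ (b/a)f.

Concentration cancels, leaving an index of affinity.

Does the heavily substituted immunogen undermine this? It would undermine a measurement of competition between NP-specific and OVA-specific B cells, because NP's share would already be near its ceiling. That question requires lower densities at which both populations respond. Here, however, the quantity sought is affinity within the anti-NP response. OVA antibodies enter neither term, and f can rise however completely NP dominates. NP22-OVA is suitable.

Calculate the usual titer ratio for every serum, normalize it to the reference, and compare the change in log ratio from day 14 to day 28 between genotypes.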